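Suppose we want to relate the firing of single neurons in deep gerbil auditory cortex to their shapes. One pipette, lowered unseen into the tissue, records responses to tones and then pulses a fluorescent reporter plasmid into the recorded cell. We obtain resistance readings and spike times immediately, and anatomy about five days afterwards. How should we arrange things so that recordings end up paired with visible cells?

Start from what each signal requires. Resistance needs only nearby membrane, so finish approaching at an 8–10% increase. Spikes need an excitable cell, so stimulate silent candidates (2–5 ms, 10–200 nA) and discard nonresponders. Both signals arise with the membrane intact, and ACSF serves for both.

Fluorescence additionally requires recovery after pores expose the cytoplasm to the pipette's contents. Excellent ACSF recordings can thus leave no anatomy. Use potassium gluconate internal solution, which resembles cytoplasm, with 50–300 ng/µl DNA.

Ionic damage remains an unproven explanation, and the preference comes from mice, so confirm labelling in a few gerbils.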